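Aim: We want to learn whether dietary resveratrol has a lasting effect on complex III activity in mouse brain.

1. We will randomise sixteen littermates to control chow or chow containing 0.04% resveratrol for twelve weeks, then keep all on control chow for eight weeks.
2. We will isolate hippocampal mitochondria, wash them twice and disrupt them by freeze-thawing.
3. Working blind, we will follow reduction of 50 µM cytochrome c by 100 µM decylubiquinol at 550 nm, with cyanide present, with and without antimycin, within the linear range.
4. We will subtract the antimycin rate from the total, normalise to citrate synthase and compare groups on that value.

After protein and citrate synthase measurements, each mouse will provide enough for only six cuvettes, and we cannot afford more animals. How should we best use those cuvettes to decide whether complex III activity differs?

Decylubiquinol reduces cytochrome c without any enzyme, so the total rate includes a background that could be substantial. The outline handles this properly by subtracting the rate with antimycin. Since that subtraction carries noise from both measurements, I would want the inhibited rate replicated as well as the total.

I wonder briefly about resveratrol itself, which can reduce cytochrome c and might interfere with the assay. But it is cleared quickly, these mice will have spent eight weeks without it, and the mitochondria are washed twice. Would any be left to interfere? In an experiment with resveratrol in the reaction mixture, I would take the worry seriously, since it could compete with the enzyme for substrates and distort even the subtracted rate. Here, a compound cleared over hours has had nearly two months to disappear. Both groups will be assayed effectively free of it, so an interference control would use scarce material for no benefit.

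That leaves the allocation. Four total rates and two inhibited rates would help slightly if the background were much steadier than the total, but I have no evidence that it is, and an equal split loses little either way. Variation between animals will probably limit precision more than this choice does.

I would run three matched pairs per mouse, with and without antimycin, taking each pair from the same decylubiquinol stock because it oxidises on standing. Average the three differences, divide by citrate synthase and compare the groups as planned, with the mice as the replicates.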